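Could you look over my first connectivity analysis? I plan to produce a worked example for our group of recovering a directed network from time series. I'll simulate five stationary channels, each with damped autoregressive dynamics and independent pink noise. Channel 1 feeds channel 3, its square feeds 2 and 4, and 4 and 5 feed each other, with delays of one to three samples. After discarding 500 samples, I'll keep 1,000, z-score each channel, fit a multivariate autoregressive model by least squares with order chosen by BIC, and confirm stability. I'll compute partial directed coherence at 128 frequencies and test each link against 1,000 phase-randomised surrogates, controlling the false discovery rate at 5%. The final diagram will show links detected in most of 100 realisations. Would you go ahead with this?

Let's draw the true arrows and ask which ones the fitted model can represent. The link from 1 to 3 and the pair between 4 and 5 are linear, so partial directed coherence suits them. The links from 1 to 2 and from 1 to 4 pass through a square. If channel 1 is symmetric about zero, as it would be with ordinary Gaussian noise, positive and negative excursions have identical effects downstream. Its covariance with its own square is then zero at every lag, so a linear fit has nothing to detect. Z-scoring afterwards cannot change that.

We also have a second consequence. Channels 2 and 4 share a driver, the squared signal, which the model cannot account for using channel 1. Because that driver has memory, the past of one recipient can help predict the other, especially if their delays differ. We could therefore gain a false arrow between 2 and 4 while losing two true ones.

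Would the surrogates protect us? Randomising phases independently preserves each spectrum but removes all dependence between channels, including that shared drive. The false arrow could thus beat the surrogates quite legitimately, though results differ between labs on how far nonlinear coupling produces such spurious links. Neither false discovery control nor voting across 100 realisations would remove it, because the same bias recurs each time.

Pink noise is a lesser concern. Its long memory means a finite autoregression is only approximate, and BIC may choose a rather short order. Still, the noises are independent, and the surrogates retain their colour. A thousand samples should support a modest five-channel model, and the burn-in and stability check are sensible.

I am very confident that the present plan risks producing a reproducible but wrong diagram, so I would make one change before running it: replace the two squared inputs with linear ones. We would then be testing the method on a network it can represent, which is what a first worked example needs, and the rest can stay.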